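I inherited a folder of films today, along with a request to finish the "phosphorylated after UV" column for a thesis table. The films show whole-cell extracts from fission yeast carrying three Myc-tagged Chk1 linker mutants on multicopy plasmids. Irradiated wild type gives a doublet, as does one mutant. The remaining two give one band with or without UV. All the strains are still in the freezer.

Only a small share of multicopy Chk1 shifts after damage, so a mutant with reduced phosphorylation can look just like one with none. That wild-type doublet tells me nothing about whether I could see a weaker response. I can enter one yes, but the other two need bench work.

I'll grow both beside wild type, S345A and empty vector, with and without 100 J/m² UV, allow recovery, and lyse cold with phosphatase and protease inhibitors. The cultures must be large, since I need 10 mg of protein per mouse anti-Myc immunoprecipitation. Each washed, boiled precipitate will supply a phospho-S345 blot and a rabbit anti-Myc blot. Support for this is slim and doesn't separate the benefit of enrichment from that of the antibody, so I'll use both.

Even a faint induced band earns a yes if it repeats. Before writing "no detectable S345 phosphorylation," I need an absent band, recovery like wild type, a responding wild type and blank negative controls. I'll also plate for UV survival, because a resistant negative would make me doubt my detection limit.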